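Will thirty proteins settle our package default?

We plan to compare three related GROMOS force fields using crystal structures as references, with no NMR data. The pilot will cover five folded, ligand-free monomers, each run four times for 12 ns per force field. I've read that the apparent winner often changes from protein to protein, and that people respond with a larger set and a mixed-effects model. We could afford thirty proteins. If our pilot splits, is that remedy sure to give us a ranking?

Best answer: No. It is the right thing to try first, but you may finish with good estimates of the differences and still have no overall winner.

In short runs like yours, structural metrics depend more on the protein, and even on the starting velocities, than on which GROMOS version you use. Expect average gaps of only a few tenths of an ångström in size-normalized RMSD. Extra replicates of one protein cannot reveal how those gaps vary among proteins, which is why you would widen the set. However, an improvement in one metric often comes at the expense of another, and that remains true with dozens of proteins.

I would proceed as follows.

1. Run the pilot with identical conditions and analysis windows for all three force fields.
2. Calculate size-normalized RMSD, hydrogen bonds, surface area and secondary structure, judging each against the crystal structure.
3. Take the differences between force fields within each protein. Look for changes of sign across proteins and across metrics.
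4. If the preference changes with the protein, extend to your thirty, choosing varied sizes and folds and keeping the replicates.
5. Analyze each metric. One suitable mixed-effects model has force field as a fixed effect, with protein and replicate nested within protein as random effects. Control the false discovery rate across the pairwise comparisons.
6. Refit with each protein omitted in turn, to learn whether a single one carries the conclusion.
7. Tabulate effect sizes for every metric, including those that go against your favourite.

Start with the pilot, and pay for the thirty if the proteins disagree. Recommend a provisional default on grounds of accuracy only if its advantage holds across proteins and metrics. Otherwise, use the package documentation to tell users what each force field does better and worse, and by how much.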